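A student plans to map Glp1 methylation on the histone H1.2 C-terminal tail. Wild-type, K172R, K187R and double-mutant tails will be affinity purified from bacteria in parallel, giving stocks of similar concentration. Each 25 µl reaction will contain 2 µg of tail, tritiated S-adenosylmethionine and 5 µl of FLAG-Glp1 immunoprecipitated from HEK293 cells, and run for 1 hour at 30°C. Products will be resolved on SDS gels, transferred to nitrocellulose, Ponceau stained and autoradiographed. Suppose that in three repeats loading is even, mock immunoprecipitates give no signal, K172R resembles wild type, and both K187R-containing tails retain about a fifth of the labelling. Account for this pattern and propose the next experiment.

The blank mock reactions tie the activity to the Glp1 immunoprecipitate, and even loading excludes unequal substrate amounts. K172R behaves like wild type and causes no further loss in the double mutant, so K172 contributes little.

An inhibitor carried over with a mutant tail could also lower labelling. However, the tails were purified in parallel and have similar concentrations, so each reaction receives about the same amount of stock buffer. A contaminant would have to affect both separate K187R-containing preparations equally while sparing the other two. That is implausible when the loss follows the mutation so exactly.

Removing K187 eliminates about 80% of the labelling, and the remainder most likely reflects weaker methylation at other lysines in this lysine-rich tail. K187 is therefore the major Glp1 target in the tail in vitro. The next experiment is to methylate the wild-type tail with unlabelled S-adenosylmethionine and use tandem mass spectrometry to confirm K187 directly, establish its methylation state and locate the minor sites.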